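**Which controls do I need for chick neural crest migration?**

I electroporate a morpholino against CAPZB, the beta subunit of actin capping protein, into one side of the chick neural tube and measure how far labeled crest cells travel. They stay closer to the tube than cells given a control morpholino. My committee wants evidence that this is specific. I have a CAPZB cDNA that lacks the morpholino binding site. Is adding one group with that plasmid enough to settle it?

**Best answer**

It could leave you with a misleading negative. Add a group that receives resistant CAPZB together with the alpha subunit. Capping protein works as a heterodimer, and its subunits are poorly stable apart. Leaving alpha untargeted does not guarantee that there is enough free alpha for your added beta, so beta alone can fail even with a perfectly specific morpholino.

Run the control morpholino plus four knockdown groups, receiving empty vector, beta, alpha, or alpha with beta. Drive both cDNAs from promoters active in crest cells at the same stage. Vary the beta dose with alpha present, and keep the smallest amount that rescues fully. Also give alpha, and the pair, to embryos without knockdown, since extra capping protein could itself alter movement.

Compare each group's distances with both knockdown and control. If only the pair restores migration, you have good support for specificity, especially if alpha knockdown causes a similar defect.

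I am extrapolating from one complex in mouse cortex, so beta alone may suffice. These groups will tell you.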